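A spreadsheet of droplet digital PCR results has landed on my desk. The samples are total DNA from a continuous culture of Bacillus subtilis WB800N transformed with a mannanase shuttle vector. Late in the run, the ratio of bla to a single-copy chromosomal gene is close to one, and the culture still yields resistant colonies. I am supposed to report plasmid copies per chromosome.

I can't call that one plasmid per chromosome, since it could be none. The WB800 lineage has an integrated pBR322 derivative supplying bla, ColE1, some tetA and cat, interrupted by neo in WB800N. Droplets count that bla too. Resistance won't settle it, because vector recombination at this locus can preserve the marker without free plasmid.

I'll measure untransformed WB800N for a baseline. Before attributing any excess to plasmid, I'll check lysozyme-assisted minipreps for uncut plasmid and its complete digest pattern, with the host as negative control. Future runs should use markerless KO7.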